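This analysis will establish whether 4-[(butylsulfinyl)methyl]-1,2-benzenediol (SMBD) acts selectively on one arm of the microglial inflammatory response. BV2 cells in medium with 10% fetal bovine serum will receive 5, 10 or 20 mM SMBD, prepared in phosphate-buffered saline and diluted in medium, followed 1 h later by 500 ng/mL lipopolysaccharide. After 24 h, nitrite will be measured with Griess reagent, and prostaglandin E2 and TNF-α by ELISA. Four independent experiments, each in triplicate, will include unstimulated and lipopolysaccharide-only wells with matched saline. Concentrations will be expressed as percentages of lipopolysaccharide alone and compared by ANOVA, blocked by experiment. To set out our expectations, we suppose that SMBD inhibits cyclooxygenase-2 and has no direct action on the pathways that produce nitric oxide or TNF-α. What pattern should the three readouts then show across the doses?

Let's start with the pathway: cyclooxygenase-2 inhibition alone would lower prostaglandin E2 and leave nitrite and TNF-α near 100%, apart from modest prostaglandin feedback.

But the Griess method grew out of water analysis, and it assumes that nothing competes with sulfanilamide for acidified nitrite. We are adding a catechol, which reacts readily with nitrous acid. At 5–20 mM, it exceeds the likely 20–50 µM nitrite by roughly a hundredfold or more and approaches the sulfanilamide concentration. Substantial signal loss is therefore likely, and brown oxidation products may add background.

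We also assume equal numbers of living cells. Catechols oxidize in medium to quinones and peroxide, and often injure cells at tens to hundreds of micromolar. We are far above that, and 10% serum is unlikely to protect them for 24 hours.

So we should expect all three readouts to fall, possibly to near baseline even at 5 mM, with toxicity lowering everything and chemical interference further distorting nitrite. A selective inhibitor would look broadly anti-inflammatory. We should check whether µM was intended, find a nontoxic range by cell counts, and test recovery of nitrite and ELISA standards in SMBD medium incubated without cells before judging selectivity.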